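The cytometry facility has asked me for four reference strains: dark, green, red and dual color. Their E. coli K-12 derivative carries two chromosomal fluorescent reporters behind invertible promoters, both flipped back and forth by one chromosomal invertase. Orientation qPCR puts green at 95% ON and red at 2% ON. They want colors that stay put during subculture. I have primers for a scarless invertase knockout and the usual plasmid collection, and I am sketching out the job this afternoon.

I should knock out the invertase once, bring it back briefly on a curable replicating plasmid, and collect my colors after the plasmid is gone. Straight knockouts would nearly all be green, like the starting population. Red alone should be around 0.05 × 0.02 = 0.1% if the switches are independent, meaning some 3,000 separate knockouts for a 95% chance. Enzyme made from a plasmid may even out those proportions.

Any verified knockout will do as the host. I'll transform it with the expressed gene and hold selection until PCR, run against host and original strain, shows each promoter amply in both directions. That effect is known from only one Bacteroides system, so I may have to tune expression.

Next come parallel drug-free passages, patching for sensitivity, and typing both switches. I'll screen ln(0.05)/ln(1 − p) cured colonies, where p is the rarest color's new frequency. Allelic exchange is my fallback.

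I'll bank several isolates per color after confirming that no plasmid or invertase gene remains, sequencing the switches, and checking that orientation and reporter expression hold through subculture.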